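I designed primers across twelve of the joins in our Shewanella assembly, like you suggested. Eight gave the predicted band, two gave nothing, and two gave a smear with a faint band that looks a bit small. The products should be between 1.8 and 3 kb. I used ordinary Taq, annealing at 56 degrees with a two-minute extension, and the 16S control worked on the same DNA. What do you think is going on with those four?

My best bet is that the PCR conditions are marginal, so I wouldn't call any of the four a misassembly yet. Two minutes is short for 3 kb with ordinary Taq, and the 16S control is a shorter, multicopy target that only shows the DNA amplifies. If the failures are your longest products, that strongly favours this explanation.

The smears with faint, small bands look like mispriming, especially if a primer sits in a repeat. The blanks could reflect insufficient extension or a poor primer. Search all eight primers against the assembly to check that each is unique and faces its partner, and move any that fall within an insertion sequence or rRNA operon.

Then repeat the four with a long-range polymerase, about 10 ng of template, 30 cycles, a six-minute extension and an annealing gradient from 52 to 64 degrees. Include your longest successful join as the positive control, plus a no-template control. If you only have Taq, use four minutes. The smears should clean up towards the warmer end, while the blanks may appear at the cooler end.

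The other real possibility is that some joins are wrong or wrongly sized. A collapsed repeat could make the true product much longer than predicted, and Shewanella has many rRNA operons of about 5 kb each. Conversely, a small band that sharpens could mean an overestimated gap. Gel-purify it and Sanger sequence from both ends to see whether it contains the expected flanks.

For anything still blank, pair each primer with a new partner about 500 bp away on its own side of the join. If both short products amplify but the spanning one won't, suspect the assembly. Map the reads back and look for clipped alignments, depth jumps or mates landing on another contig, and try the failed primers in swapped combinations in case the ends were mispaired. If that doesn't settle it, a Nanopore run should resolve all four together.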